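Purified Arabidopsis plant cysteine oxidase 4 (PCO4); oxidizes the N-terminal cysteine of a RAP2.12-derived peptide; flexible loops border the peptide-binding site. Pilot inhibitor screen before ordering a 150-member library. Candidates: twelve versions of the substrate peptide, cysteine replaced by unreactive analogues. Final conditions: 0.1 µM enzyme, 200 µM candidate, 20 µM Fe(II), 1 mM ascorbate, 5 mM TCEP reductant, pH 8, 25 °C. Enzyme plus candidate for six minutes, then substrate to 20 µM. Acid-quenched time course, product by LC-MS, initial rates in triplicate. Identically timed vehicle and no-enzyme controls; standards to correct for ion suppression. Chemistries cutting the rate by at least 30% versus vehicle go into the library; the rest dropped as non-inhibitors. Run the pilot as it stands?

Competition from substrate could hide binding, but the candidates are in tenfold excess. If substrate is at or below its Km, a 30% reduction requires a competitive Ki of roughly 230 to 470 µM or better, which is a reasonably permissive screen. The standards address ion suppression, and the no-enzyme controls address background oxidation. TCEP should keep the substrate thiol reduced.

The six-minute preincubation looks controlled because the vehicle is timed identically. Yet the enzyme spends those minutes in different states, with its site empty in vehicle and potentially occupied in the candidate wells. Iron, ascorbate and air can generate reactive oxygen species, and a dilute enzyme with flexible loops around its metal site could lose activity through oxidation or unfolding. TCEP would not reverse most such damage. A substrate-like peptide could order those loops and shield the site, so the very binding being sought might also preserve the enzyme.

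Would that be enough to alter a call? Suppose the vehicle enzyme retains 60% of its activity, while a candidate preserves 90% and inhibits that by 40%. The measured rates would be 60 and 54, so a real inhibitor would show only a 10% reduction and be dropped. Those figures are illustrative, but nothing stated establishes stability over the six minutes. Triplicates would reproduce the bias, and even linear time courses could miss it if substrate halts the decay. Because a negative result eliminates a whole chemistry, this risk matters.

Protection is not the only way the candidate wells could gain an advantage, however. A peptide that orders the loops might also leave the enzyme more active than it began. In that case the vehicle could be perfectly stable for six minutes and the screen would still mislead, so the order of addition has to be tested with the candidates present.

Nothing in the stated conditions predicts whether such activation occurs. That knowledge comes only from experiment, and the evidence is limited: prior exposure to unreactive substrate analogues can lift PCO4 rates to a few times the control value, whereas supplying both peptides at once greatly reduces the boost. A persistent change in conformation is a plausible explanation rather than an established one. Whatever the cause, a real inhibitor could easily miss the threshold.

The primary screen should therefore start by adding fresh enzyme to a mixture giving 200 µM candidate and 20 µM substrate, and library chemistries should be chosen from those rates. Include the original six-minute format as a separate condition, normalizing each format to its own vehicle. A candidate that looks weaker or stimulatory after the wait reveals the masking, while one that looks stronger may be a slow inhibitor worth retaining.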